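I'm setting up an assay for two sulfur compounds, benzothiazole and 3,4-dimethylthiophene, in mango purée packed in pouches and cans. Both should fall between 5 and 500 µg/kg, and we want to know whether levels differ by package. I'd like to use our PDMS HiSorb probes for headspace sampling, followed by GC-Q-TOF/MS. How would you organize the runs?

Your probes suit this job. The sulfur compound that would make me reconsider is methanethiol, which steel-cored probes can miss in spiked mango purée at hundreds of µg/kg. For that, I would choose a thin-film SPME device with one glass-jacketed PDMS stir bar and verify recovery with a spike, as labs do not all see the same thing.

Both of your targets calibrate linearly on a PDMS probe across your range, and neither is an oxidation product of methanethiol. The probe is also generally more repeatable than the film and bar, which helps when comparing packages.

Condition the probes as you normally do. Put equal masses of purée into sealed vials, add internal standard, and sample the headspace for 120 minutes at your usual temperature. Prepare standards in mango purée from 5 to 500 µg/kg, with an unspiked portion to account for anything already present. Run independent pouches and cans in random order, include blanks, and read concentrations from the response ratios to the internal standard. Go ahead with the PDMS probes for both compounds.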